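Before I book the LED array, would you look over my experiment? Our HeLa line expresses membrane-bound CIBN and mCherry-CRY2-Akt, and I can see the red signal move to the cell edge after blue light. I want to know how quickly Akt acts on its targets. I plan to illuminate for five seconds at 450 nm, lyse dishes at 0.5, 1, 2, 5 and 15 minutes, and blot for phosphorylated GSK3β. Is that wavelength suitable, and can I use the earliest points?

Yes on both counts. Light near CRY2's absorption peak causes trouble when activity is being read by RLuc8/coelenterazine-h BRET, because it can suppress cyan emission for about two minutes and make the ratio imitate activation. You are measuring phosphorylation on a blot, so there is no luciferase reaction in the dish to disturb. Go ahead at 450 nm.

1. Seed equal numbers of cells, with a separate dish for each time point. Serum-starve them as you normally do to lower basal Akt activity.
2. Keep the dishes dark and handle them under dim red light. Check expression through mCherry, so that CRY2 stays inactive until you are ready.
3. Measure irradiance where the dishes will sit, and make sure it is even across the array. Use a spare dish to confirm that five seconds gives reliable membrane recruitment.
4. Set aside an unilluminated dish as the baseline. Include illuminated cells without the CRY2 fusion to show that the response needs your construct, and an insulin-treated dish to show that the assay detects Akt signaling.
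5. Illuminate dishes one at a time, counting from the start of the pulse. Stagger them so that you can hit the short intervals accurately.
6. At each time point, remove the medium and immediately add ice-cold lysis buffer containing phosphatase and protease inhibitors. Rehearse this for the 30-second sample, where a small delay matters most.
7. Load equal amounts of protein and probe for phospho-Ser9 and total GSK3β, keeping the signals within the linear range of detection.
8. Divide phosphorylated by total signal, normalize to the dark baseline, and repeat on independent days.

Plot every time point, including those within the first two minutes. The onset lies between the last sample that matches baseline and the first that is consistently above it, within the sensitivity of your blot.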